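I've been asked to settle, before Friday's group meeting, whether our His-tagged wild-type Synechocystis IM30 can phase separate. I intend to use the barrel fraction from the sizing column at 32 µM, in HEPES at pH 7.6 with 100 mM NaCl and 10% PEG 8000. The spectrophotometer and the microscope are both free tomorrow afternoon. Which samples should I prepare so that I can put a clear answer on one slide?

I should include a sample with 3 M urea in the final mixture. Assembled IM30 forms irregular aggregates in this PEG and salt, so my original sample alone would put a false no on the slide. At 3 M, urea largely dismantles the barrels, spares the helical hairpin core and changes the product to spherical droplets.

For 100 µL, I'll premix 75 µL of 42.7 µM protein in 4 M urea, then add 25 µL of 40% (w/v) PEG 8000 with 400 mM NaCl, everything in 20 mM HEPES at pH 7.6. The premix supplies all the urea I need.

I'll read turbidity at 350 nm after five minutes. Since aggregates are cloudy too, the verdict comes from differential interference contrast images at fifteen minutes. Alongside, I need protein in buffer alone, in urea alone, and in PEG and salt without urea. The assembly-defective mutant IM30*, in PEG and salt without urea, is my cross-check.

Roundness won't prove that the droplets are liquid. If I see spheres, my slide will say that IM30 forms droplets when disassembled.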